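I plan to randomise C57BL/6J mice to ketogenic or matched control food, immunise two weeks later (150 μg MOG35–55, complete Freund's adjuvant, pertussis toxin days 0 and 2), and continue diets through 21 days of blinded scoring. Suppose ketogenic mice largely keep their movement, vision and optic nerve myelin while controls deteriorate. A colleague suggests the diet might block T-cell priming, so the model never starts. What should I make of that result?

Let's draw the chain: immunisation, T-cell priming in the lymph nodes, entry into the nervous system, demyelination and loss of function. The diet is present throughout, so it could act at any arrow. Our controls deteriorate, which tells us that the emulsion and pertussis toxin worked, and randomisation lets us attribute the difference to the diet.

Now let's give the colleague's idea its due. Ketosis can dampen inflammasome signalling and shift Th17 responses, so some effect on priming is plausible. For the model never to start, though, the diet would have to nearly abolish the response to 150 μg of peptide in complete Freund's adjuvant, backed by two doses of pertussis toxin. That is a very strong stimulus, and ketogenic mice are not profoundly immunosuppressed. Their T cells still respond to antigen and can use ketones as fuel. We should expect primed cells in both groups, with the diet more likely tempering the inflammation and injury that follow. Even a partial reduction in priming would be a mechanism of prevention, and the spared myelin would be no less real.

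We might also ask whether disease is merely late. Onset is usually around days 10 to 14, so a delay of a couple of days would not leave the mice largely well at day 21. A much longer delay remains possible, which limits our claim to the period observed.

So we take the result as real protection: a ketogenic diet begun before immunisation preserves movement, vision and optic nerve myelin through day 21 of EAE. Outright failure of priming is unlikely. A MOG recall assay around day 8 to 10, measuring IL-17 and interferon-γ, would test it directly. If we later want to claim treatment of established disease, we need a group that starts the diet at symptom onset.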